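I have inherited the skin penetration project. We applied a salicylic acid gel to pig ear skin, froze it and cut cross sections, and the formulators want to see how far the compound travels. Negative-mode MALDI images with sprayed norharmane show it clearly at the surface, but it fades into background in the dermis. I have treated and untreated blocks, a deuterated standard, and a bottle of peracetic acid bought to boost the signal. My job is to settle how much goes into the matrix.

My main decision is the spacing of the concentrations. I would normally cover a wide range in fourfold steps, but those could land on both sides of the benefit. With this matrix, 1 mM does little, about 5 mM helps, and 10 mM is already worse than none. That guidance rests on thin evidence from other tissues, so I need to check it on skin.

1. I will prepare 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM peracetic acid.

2. I will dry equal droplets of 1 mM salicylate onto untreated sections in triplicate, placing them on the dermis, where I need sensitivity. Glass would crystallize the matrix differently.

3. Every slide will get 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.

4. I will calculate gain as mean droplet intensity at m/z 137.02 divided by the same mean without additive. I will also see whether the background at m/z 154.97 and 248.96 weakens.

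5. I must look at the coated skin under polarized light. Crystallization is probably part of why the window is so tight: fine, even crystals accompany the gain, and large, irregular ones accompany an overdose.

6. I will pick an evenly and finely coated condition whose gain exceeds the scatter. A tie goes to the lower concentration, because overshooting costs so much.

7. On treated skin, I will check for delocalization, which could pass for penetration, and confirm that 137.02 fragments to 93.03. Untreated skin should be blank. Extra 93.03 in ordinary spectra would make me suspect degradation.

For the depth profiles, I can then spray the deuterated standard with the matrix and calibrate the intensity ratio on skin. I must not choose the additive level from that ratio, since any enhancement shared by both ions cancels.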